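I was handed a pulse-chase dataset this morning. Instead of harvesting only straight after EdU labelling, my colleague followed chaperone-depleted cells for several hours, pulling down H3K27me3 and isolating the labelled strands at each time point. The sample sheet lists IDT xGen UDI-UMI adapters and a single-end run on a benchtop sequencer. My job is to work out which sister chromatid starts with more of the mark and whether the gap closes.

Normally I would compute (F − R)/(F + R) from forward and reverse reads, but that assumes they match the labelled strand. These adapters reportedly return its complement, so I would pick the wrong sister at every time point. Single-end reads are still read 1, so I need (R − F)/(R + F), provided nothing upstream has flipped them. Since I am relying on a brief published note, I'll request an MCM2-2A H4K20me2 control made and analysed the same way. I'll trust my labels once it shows leading-strand bias.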